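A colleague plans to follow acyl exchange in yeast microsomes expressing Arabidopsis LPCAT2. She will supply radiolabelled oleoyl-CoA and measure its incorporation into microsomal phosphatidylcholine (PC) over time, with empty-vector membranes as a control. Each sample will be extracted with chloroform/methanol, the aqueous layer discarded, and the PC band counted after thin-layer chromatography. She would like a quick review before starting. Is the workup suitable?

Check first which phase holds the product being measured. Hers is labelled PC, which enters the chloroform, so she is keeping the right layer.

Counting one phase goes wrong when LPCAT2 in yeast microsomes releases ricinoleate from PC. That product appears almost entirely as free acid, so an acyl-CoA count misses it and both phases are needed. Her label travels into PC, and labelled acyl-CoA in the aqueous layer is simply leftover substrate. She should count the PC band, subtract the empty-vector value and proceed as planned.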